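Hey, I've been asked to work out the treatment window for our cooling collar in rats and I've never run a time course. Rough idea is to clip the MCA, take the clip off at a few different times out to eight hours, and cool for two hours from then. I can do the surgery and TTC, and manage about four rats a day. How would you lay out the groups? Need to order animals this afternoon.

I'd fix the occlusion at 90 minutes and vary only when cooling starts. Moving clip removal changes both the injury and the treatment delay. Reopening also saves little tissue after about three hours, and later reflow can add swelling, bleeding and further injury, so the collar could look useless.

Order 72 rats: 12 per group, plus 12 for piloting and losses, or 18 surgery days. That detects roughly a 30% reduction if your SD is 25% of the mean. Timed from clip placement, the groups are:

1. Uncooled controls wear the collar at body temperature, spread across the four start times.
2. Cooling starts at 1.5 hours, on clip removal.
3. Cooling starts at 3 hours.
4. Cooling starts at 5 hours.
5. Cooling starts at 8 hours.

Use the first few rats to confirm consistent infarcts and a brain temperature near 33°C. Randomize within days, match anesthesia exposure, confirm reflow and rewarm over at least an hour. Read TTC blind at 48 to 72 hours, correcting for edema. Stagger deliveries to keep weights similar.

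If your question is really whether cooling helps after late reopening, use 1.5, 3 and 4.5 hour occlusions, each with its own uncooled control. That needs about 85 rats, with the extra losses mostly in the longest arm. Keep those matched controls if you go later, and add 12 permanently clipped rats. In hypertensive rats, reopening around six hours can give larger next-day infarcts than never reopening, so a shared control could hide a real benefit. This doesn't hold in every model, so pilot late release against permanent occlusion first.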